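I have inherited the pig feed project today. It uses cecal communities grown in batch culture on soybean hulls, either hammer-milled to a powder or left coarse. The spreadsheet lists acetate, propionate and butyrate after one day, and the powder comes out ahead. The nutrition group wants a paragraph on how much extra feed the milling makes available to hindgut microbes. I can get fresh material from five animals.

My first impulse is to call the extra acid extra digestion. But milling also changes the physical habitat. Gut communities can make somewhat more short-chain fatty acid (SCFA) around particles they cannot eat, and more around fine ones than coarse. I might expect plentiful sugar to flatten that, yet it can still show at 24 hours with 5% glucose. Support is limited and inconsistent across labs, so I need to find out whether pig communities do it.

I'll keep a hull arm with 20 mg of each grind in 2 mL of minimal medium and 0.05% glucose, plus tubes without hulls. Then I'll add glass beads matching each grind, at 0, 20, 100 and 500 mg.

Could the beads go in that same lean medium? No, and this is the choice I must get right. With almost nothing to ferment, I would see almost nothing whatever the beads did. All bead loads, zero included, get 5% glucose. A parallel set gets enough glucose to yield about what the hulls do.

Each pig's overnight culture goes into every treatment at 1%, for 24 hours at 37°C without oxygen. I'll fit SCFA ~ bead size + bead mass + (1 | pig), so each animal serves as its own reference. I expect fine above coarse above none, with the gain growing with mass.

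Glass might simply be releasing alkali. I'll wash it, read pH with and without inoculum, and repeat with another inert material.

For the paragraph, I'll compare the fine-minus-coarse gap in hulls with that in beads of similar total area, calculated as 6 × mass / (density × diameter). Simply deducting the 500 mg result would be wrong. Even at matched area, hulls differ in shape, surface and carbon supply, so I'll call the estimate approximate and note that my matching and leaching checks are untested safeguards.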